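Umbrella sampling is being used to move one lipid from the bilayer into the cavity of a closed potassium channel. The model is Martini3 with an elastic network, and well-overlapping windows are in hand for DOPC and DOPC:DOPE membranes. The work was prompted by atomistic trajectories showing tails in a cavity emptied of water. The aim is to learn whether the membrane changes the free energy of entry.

Each window averages over only the hydration states it visits. If the restrained protein stays wet, then ΔG(entry) = ΔG(leaving the bilayer) + ΔG(entering a wet cavity). Drying changes the second term and may favour tails over headgroups, so a membrane difference need not survive. Good overlap cannot reveal this.

Therefore compute each profile wet and dry, with identical weak backbone restraints. For dry windows, remove cavity water and apply V = ½k(R − r)² to water at distances r < R from the centre. Report both membrane differences. Evidence is limited to one channel, so count water in every window.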